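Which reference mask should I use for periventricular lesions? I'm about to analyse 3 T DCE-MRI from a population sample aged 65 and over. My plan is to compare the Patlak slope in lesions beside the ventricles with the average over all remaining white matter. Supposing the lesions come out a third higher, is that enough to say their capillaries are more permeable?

No. Start by replacing the whole-white-matter mask with normal-appearing tissue at a similar depth. In general elderly populations at 3 T, both the slope (PS) and plasma volume (vp) rise towards the ventricles, so your plan mixes location with lesion status. They also tend to rise into lesions, although labs don't all find the same directions. Plot yours first.

The deeper problem is that PS is approximately permeability × vessel surface per tissue volume. A third more surface would give your result with identical walls.

Fit these two models:

PS ~ tissue + (1 | subject)

PS ~ tissue + vp + (1 | subject)

Keep the subject term in both, or you may lose significance merely by unpairing the data. Look at how much the tissue coefficient changes, which tells you how far your conclusion hangs on adjustment.

Don't treat the second model as the true answer. Wider vessels carry more plasma per unit surface, so controlling for vp doesn't control for surface and can mask real barrier changes.

Publish both coefficients with regional vp, and say that lesions leak more per volume of tissue.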